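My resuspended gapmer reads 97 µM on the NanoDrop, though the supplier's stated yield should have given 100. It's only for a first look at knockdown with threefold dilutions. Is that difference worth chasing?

No, a 3% difference is within normal NanoDrop, pipetting and supplier variation, and is negligible against threefold dilutions. Treat the stock as 100 µM, note the reading and go ahead.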